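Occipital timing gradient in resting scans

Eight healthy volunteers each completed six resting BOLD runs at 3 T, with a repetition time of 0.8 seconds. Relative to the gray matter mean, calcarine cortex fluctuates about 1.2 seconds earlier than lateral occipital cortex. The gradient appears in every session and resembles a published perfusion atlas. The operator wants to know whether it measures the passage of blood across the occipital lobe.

**Likely cause.** Lateral cortex probably has a slower hemodynamic response. Arterial arrival spreads over only about half a second, whereas local responses can differ by seconds. Reports from different groups are mixed, so confirm this locally.

**Check the estimates.** Use 0.01–0.1 Hz data upsampled to 0.2 seconds, and take the peak of corr[voxel(t+τ), reference(t)] within ±6 seconds. Discard peaks below about 0.3, checking that limit against an autocorrelation-adjusted null.

**Run the key test.** Stimulate visual cortex all at once with a wide-field reversing checkerboard, alternating 6 seconds on with 24 off. Recompute lags using the activated area's mean as reference. Center the task and resting maps, correlate their common voxels, and test the Fisher-transformed values across volunteers. If they agree, the gradient does not require a traveling signal.

**Action.** Report it as most likely reflecting regional response timing, noting that lag cannot fully separate response from arrival. Correct for it before claiming neural propagation. Global signal regression will not suffice, because the delays also occur within network signals. Interpret draining veins separately, since transport adds delay there.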